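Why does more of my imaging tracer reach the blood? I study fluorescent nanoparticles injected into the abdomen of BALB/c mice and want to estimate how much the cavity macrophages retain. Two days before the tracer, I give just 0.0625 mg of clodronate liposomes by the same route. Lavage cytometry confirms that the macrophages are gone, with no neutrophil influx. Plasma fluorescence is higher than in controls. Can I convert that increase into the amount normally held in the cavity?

You cannot, because you have probably also removed a major route of particle clearance from blood. Liposomes leave the abdomen through lymphatics, and a dose low enough to avoid neutrophilia still wipes out most Kupffer cells by the next day. Your signal could reflect greater escape, slower liver uptake or both. Omental macrophages appear to suffer partial losses too.

The evidence is narrow and comes from C57BL/6 mice, so test your strain and liposomes. Take liver, omentum and lavage from both groups 24 hours after clodronate, at tracer injection and at the last bleed. Enumerate F4/80-high, CD11b-intermediate Kupffer cells without a TIM4 requirement, then calculate the percentage expressing TIM4. In omentum, divide by CD102 first, since most TIM4 sits in the positive subset.

Waiting for liver counts to rebound will not settle things. The incoming cells start out TIM4-negative, and you cannot assume they handle particles identically.

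For retention, measure tracer directly in cavity macrophages from undepleted mice. To test causation, restore 100,000–200,000 purified congenic cavity macrophages eight days after depletion, verify their location, and compare plasma curves with time-matched depleted mice.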